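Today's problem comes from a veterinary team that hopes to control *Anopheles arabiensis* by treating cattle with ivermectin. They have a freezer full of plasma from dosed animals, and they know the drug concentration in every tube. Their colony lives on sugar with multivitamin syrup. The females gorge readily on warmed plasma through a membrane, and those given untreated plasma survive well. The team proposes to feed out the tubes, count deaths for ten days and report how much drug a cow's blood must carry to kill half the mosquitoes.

That number could be too high or too low, and their healthy controls would give no warning. At equal ivermectin concentrations, plasma kills fewer *An. dirus* than whole blood does, but more *An. minimus*. Nobody has explained the reversal, so you cannot borrow a correction for *An. arabiensis* or deduce one from protein binding.

What should they feed instead? Frozen whole blood is a poor choice, because mosquitoes may largely refuse it. They should thaw their plasma and add fresh, compatible red cells to the cattle hematocrit, about 0.35. Meal concentration is plasma concentration × (1 − hematocrit), so 20 ng/mL becomes 13 ng/mL.

They must then test that mixture against fresh blood at matched, partly lethal concentrations, since equivalence is unproven. To spike the fresh blood, dilute DMSO stock in compatible plasma in amber glass, and add one part to 99 parts blood. Saline in plastic can lose much of the drug.

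Now look at the diet. Vitamins continued until the fast can inflate the LC50 by roughly two thirds in *An. dirus*. A short course avoids most of that and appears to improve control survival. Offer 5% multivitamin syrup with 5% sucrose for 48 hours after emergence, then 10% sucrose alone, changing the cotton daily. Give only water for 16–20 hours, feed at 5–7 days old, and keep engorged females on 10% sucrose for ten days.

Pilot a range spanning the response, then fit mortality = b + (1 − b) × C^h / (LC50^h + C^h). Here C is meal concentration, b is estimated baseline mortality and h is the slope.

Remember that this advice rests on one syrup and single colonies of two other species, and the survival benefit is uncertain. Run sucrose-only cohort mates at first, and check that brief vitamins keep b low without materially moving the LC50.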